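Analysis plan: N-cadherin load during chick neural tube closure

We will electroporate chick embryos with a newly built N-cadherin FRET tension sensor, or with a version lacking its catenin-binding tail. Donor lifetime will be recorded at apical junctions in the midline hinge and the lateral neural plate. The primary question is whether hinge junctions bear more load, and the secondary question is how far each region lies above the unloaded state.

A tailless construct usually has a shorter donor lifetime than its sensor, but truncation does not guarantee a zero-force reading. The usual order holds for E-cadherin in Xenopus embryos, whereas two nuclear envelope sensors in mouse embryos read shorter than their controls while still responding to relaxation. We will assume the usual order for our construct and verify it within the experiment.

Each session will include donor-only embryos, and both constructs with vehicle or Y-27632 at a dose that relaxes chick tissue. Any very fast decay will be fitted separately from the sensor lifetime. We will compare embryo means, since spread does not distinguish a working sensor from its control. The tailless protein must reach the same junctions and read consistently in both regions.

The primary outcome will be hinge minus lateral lifetime within the sensor, interpreted as tension provided that the sensor alone responds to drug. We expect the tailless construct to read shorter and remain steady as the relaxed sensor moves at least partway towards it. On that result, we will adopt it as the baseline for the secondary outcome.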